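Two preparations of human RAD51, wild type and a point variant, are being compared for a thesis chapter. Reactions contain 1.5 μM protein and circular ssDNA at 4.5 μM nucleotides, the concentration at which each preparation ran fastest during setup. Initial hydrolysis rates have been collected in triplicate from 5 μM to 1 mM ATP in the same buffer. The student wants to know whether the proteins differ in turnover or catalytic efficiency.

Fit both data sets to the Michaelis–Menten equation and compare the parameters directly.

The equation follows from how the signal is produced. Each protomer contributes one ATP site, so the site concentration [E] is 1.5 μM. At steady state, the occupied fraction is approximately [ATP]/(Km + [ATP]). Occupied sites release product at the rate kcat, and multiplying these terms gives v = kcat[E][ATP]/(Km + [ATP]).

DNA does not appear in this expression, because its effect is absorbed into the fitted constants. That causes trouble when ssDNA is in large excess. Wild-type RAD51 then runs below its maximum, and its apparent kcat can sink to that of a defective variant. In this experiment, however, 4.5 divided by 1.5 is 3 nucleotides per protomer, and both proteins are at their own optimum. The constants therefore describe equally favorable conditions.

Divide each fitted maximum velocity by 1.5 μM to obtain kcat, and divide kcat by Km to obtain efficiency. Report both with uncertainties. Agreement or disagreement can be taken at face value for ATP hydrolysis in this buffer.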